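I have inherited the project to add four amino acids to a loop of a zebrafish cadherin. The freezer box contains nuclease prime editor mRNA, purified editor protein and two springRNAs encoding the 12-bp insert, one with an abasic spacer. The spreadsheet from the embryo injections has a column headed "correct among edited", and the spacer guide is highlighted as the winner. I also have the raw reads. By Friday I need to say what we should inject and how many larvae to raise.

I need to know how common the correct allele is in an embryo, and that column cannot tell me. It measures precision, or exact reads over edited reads. A spacer curbs copying into the scaffold, so precision can climb with no extra exact alleles. It helps in human cell culture, but I should assume unchanged yield in fish and count none of the scaffold reads as recoverable.

First I will sort the raw reads into exact, imprecise insertion, indel only and unedited, and calculate yield as exact over the sum of all four.

The bigger issue is that both guides leave the far junction to end joining. A pegRNA with a short homology arm should do considerably better, severalfold for very short inserts, probably because the arm anneals and fixes that junction. Ordering one is my priority.

Reading onward from the scaffold, I need roughly 13 nt of homology template, the reverse complement of my 12 bases, and 10–13 nt of primer-binding site. I get the template by reverse-complementing the PAM strand directly downstream of the cut, and the binding site by doing the same directly upstream. I will keep the extension short, since longer ones can lower yield, and have the guide synthesized with protected ends.

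At this insert length I will try ribonucleoprotein first, although I would pick mRNA for a single codon because it gives fewer indels. I will inject at one cell and incubate at 32°C.

All this rests on a handful of loci, and the spacer might help slightly here. I will therefore run all three guides together and sequence about ten individual embryos each.

On Friday I will propose that pilot, with larval numbers to follow from the best yield. Germline transmission will need its own measurement, so I must also reserve tanks for outcrosses and sequence the progeny.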